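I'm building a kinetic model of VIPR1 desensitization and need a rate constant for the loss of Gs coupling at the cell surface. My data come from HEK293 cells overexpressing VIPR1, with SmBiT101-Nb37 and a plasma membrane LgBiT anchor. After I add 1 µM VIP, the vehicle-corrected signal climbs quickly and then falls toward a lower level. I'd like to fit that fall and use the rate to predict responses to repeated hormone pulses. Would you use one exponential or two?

First find out how much of that fall belongs to Gs. Nb37 also picks up VIPR1's activation of Gq/11, which produces a rapid, short-lived signal at the surface. Either fit could mistake the end of that signal for Gs desensitization and carry the error into every pulse prediction. A second exponential cannot tell you which pathway is responsible, so you need a new recording.

1. Wash and detach the cells around 24 hours after transfection. Centrifuge them at 500 × g for 3 minutes, then suspend them in HEPES-buffered assay saline containing 5 µM coelenterazine-h.
2. **Block Gq/11 in half the suspension with 1 µM YM-254890.** Add the equivalent DMSO, 0.1%, to the remainder.
3. Transfer 100 µL to each well of a white plate and preincubate for 30 minutes at 37°C. The drug must stay in for the whole recording.
4. Read twice a minute for a 5-minute baseline and for 30 minutes after adding 1 µM VIP or vehicle. Include both additions in each pretreatment.
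5. Scale each well to its mean baseline. Subtract the mean scaled vehicle signal from the mean scaled VIP signal, separately for each pretreatment.
6. Overlay the results. The inhibited trace is your Gs component, and the gap between traces estimates the Gq/11 component.
7. If the inhibited trace declines, fit its falling phase to y = C + A·exp(−kt), with t measured from the start of that phase. Add another exponential only if the residuals consistently require it. If it doesn't decline, these data provide no desensitization rate.

Treat k as an apparent rate for overexpressed receptor at high VIP, bearing in mind that blocking Gq/11 could also remove crosstalk. You can verify blockade with a p63RhoGEF recruitment sensor, and the drug should have no effect in Gαq/Gα11 double-knockout cells. Finally, test the model's predictions with a two-pulse experiment, again with the inhibitor present.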